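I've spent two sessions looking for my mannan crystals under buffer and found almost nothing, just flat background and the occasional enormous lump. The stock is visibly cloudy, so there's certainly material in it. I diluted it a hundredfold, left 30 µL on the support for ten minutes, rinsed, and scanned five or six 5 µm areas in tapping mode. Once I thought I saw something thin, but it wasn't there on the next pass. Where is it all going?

Most of it is probably leaving with the rinse, and much of the rest is tied up in those lumps. Mannan is neutral and has little reason to stick to a surface such as bare mica under buffer. The thin object that vanished may well have been a crystal swept away by the tip. Cloudiness can also come from a few large aggregates, so a hundredfold dilution may leave very few single crystals.

I'd first resuspend the stock thoroughly, dilute it only tenfold in pure water, and bath sonicate for a minute or two, keeping it cool. Let the biggest lumps settle for five minutes, then dry 10 µL from the upper part onto freshly cleaved mica without rinsing. If the stock contains salts, pellet and wash it first. Image in air, starting with 15 to 20 µm scans and using the optical view to avoid the lumps and the drying ring.

If you see plenty of thin crystals, add buffer to that same sample, wait 15 minutes and look again. Drying down is often enough to hold them. Use a soft cantilever of around 0.1 N/m, a small amplitude, the highest setpoint that tracks and a rate of about 1 Hz. Zoom out after a few passes, because a cleared square means the tip is removing them, whereas a uniformly empty surface suggests they floated off.

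If they won't stay, or must never dry, try mica treated with 0.01% polylysine and rinsed, with fresh graphite as a second option. Allow 30 to 60 minutes for adsorption in a humid chamber, then exchange the liquid gently without draining it. Run a blank, since both surfaces can show convincing thin patches. A force-controlled mode such as PeakForce or QI also helps by reducing sideways drag.

If the dried sample shows only lumps, dispersion is the main problem. Sonicate longer in short bursts and inspect the lump edges for terraces. Should that fail, negative-stain TEM will show whether the stock contains separate crystals at all.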